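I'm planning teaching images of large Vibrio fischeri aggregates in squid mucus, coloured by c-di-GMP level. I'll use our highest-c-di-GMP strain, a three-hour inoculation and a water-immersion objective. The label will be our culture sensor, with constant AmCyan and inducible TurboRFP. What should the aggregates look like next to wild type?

Best answer: You're asking cells to behave normally while producing a probe, and live probes can reshape what they display. An actin reporter can make a deformed yeast mutant look partly normal, probably by changing actin turnover.

Your showcase strain will induce its probe most strongly. With this sensor it may give small, diffuse groups, even smaller than wild type's, teaching your audience the relationship backwards. The evidence is qualitative and the proposed cause, heavy expression, is unproven, but success in culture is no protection.

Take the morphology pictures in separate squid, using each strain with just constitutive GFP at the same dose and time. Compare area, number and compactness against the sensor animals, checking the high strain first. Show c-di-GMP colouring only for strains whose aggregates look the same with both labels.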